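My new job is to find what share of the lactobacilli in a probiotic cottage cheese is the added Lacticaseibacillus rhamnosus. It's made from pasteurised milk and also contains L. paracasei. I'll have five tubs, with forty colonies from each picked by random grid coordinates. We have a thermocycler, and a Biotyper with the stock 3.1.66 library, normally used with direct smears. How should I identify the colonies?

Favouring big colonies would skew the share, but random coordinates take care of that.

What needs thought is that the quick option separates near relatives by similarity alone. When the fit is mediocre, the winning reference may belong to the species next door, probably because preparation and strain differences rival the differences between species.

For me, that could mean L. rhamnosus colonies leaking into another category, making the culture look scarcer than it is. In supplements there's a known leak, though thinly documented: with direct spots on this library, L. zeae at 1.7–2.0 is most likely L. rhamnosus, thirteen reference spectra notwithstanding. Cheese has flora of its own, so I can only suspect the same here.

I'll screen by MALDI-TOF, keep every colony, and record scores beside names. Weak L. zeae calls will go first to L. rhamnosus PCR, using primers that exclude L. zeae and L. casei. Those species and L. paracasei will be my negative controls, with L. rhamnosus as the positive. Whatever amplifies and passes an independent assay joins the L. rhamnosus total.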